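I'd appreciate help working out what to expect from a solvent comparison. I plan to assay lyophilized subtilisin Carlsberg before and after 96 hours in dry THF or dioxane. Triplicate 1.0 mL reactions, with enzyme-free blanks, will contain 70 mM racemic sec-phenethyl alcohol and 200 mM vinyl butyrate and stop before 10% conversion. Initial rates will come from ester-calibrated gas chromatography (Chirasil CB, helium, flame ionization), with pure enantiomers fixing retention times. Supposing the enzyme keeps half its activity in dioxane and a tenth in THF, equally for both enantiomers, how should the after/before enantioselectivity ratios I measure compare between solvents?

With both enantiomers competing at equal concentration, the ratio of their initial rates gives the enantioselectivity, E, which is the ratio of their specificity constants. If storage multiplies both rates by the same factor, that factor cancels. The remaining question is whether the measurement preserves this cancellation.

One possible problem is that the large excess of unreacted substrate could overlap or shift the small ester peaks. A constant hidden contribution would matter most for the slow enantiomer after THF storage, and would make selectivity appear to fall. However, vinyl butyrate is much more volatile than the product and should elute well ahead of it, while the alcohol and its butyrate differ enough to be readily separated on a cyclodextrin column. The pure standards locate the peaks, and the blanks contain the full substrate load, so interference would be visible. A constant background also changes the intercept of a time course without changing its slope. Appreciable distortion is therefore unlikely.

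A second consideration is the size of the minor peak after a tenfold loss of activity. As a rough illustration, 5% conversion gives 3.5 mM ester, of which about 0.1 mM would be the minor enantiomer if E were 30. This is comfortably measurable by flame ionization, and the THF-aged enzyme can simply be sampled for longer to reach a similar conversion. Stopping below 10% limits depletion of the faster enantiomer to less than a fifth, and matching conversions largely cancels the small resulting bias.

The after/before enantioselectivity ratio should therefore be about 1 in both solvents: 0.5/0.5 in dioxane and 0.1/0.1 in THF. Absolute E may differ between solvents, and the THF ratio may be somewhat noisier, but no systematic difference between the ratios is expected. Such a result would be consistent with loss of working enzyme while the surviving active sites retain their original selectivity.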